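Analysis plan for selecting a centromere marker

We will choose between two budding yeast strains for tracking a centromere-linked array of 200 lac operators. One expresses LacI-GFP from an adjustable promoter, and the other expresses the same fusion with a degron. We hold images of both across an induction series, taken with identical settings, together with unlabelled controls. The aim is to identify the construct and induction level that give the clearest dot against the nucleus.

Occupancy will be estimated separately for each construct, because equal background need not mean equal binding. Degradation of bound protein adds to dissociation, multiplying apparent Kd by 1 + kdeg/koff, where kdeg and koff are their respective rate constants.

After correcting for autofluorescence, we will integrate each background-subtracted spot and its surrounding nuclear ring. The spot plateau will represent N = 400 molecules. Free concentration will be C = N × (ring/plateau)/(ring area × depth of field × Avogadro's number). We will fit spot/plateau = Cⁿ/(Kd,appⁿ + Cⁿ) with n free, reporting only an upper bound if all cells are saturated. Incomplete plateau occupancy would inflate Kd, so we will check the calibration against a shorter array and proteins of known abundance.

The primary comparison is spot brightness at matched, subsaturating background, where the degron could cost tenfold or more. This ratio will be measured, since half-life cannot account for possible direct interference by the degron. Our default choice is stable protein at the weakest induction that nearly saturates the array.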